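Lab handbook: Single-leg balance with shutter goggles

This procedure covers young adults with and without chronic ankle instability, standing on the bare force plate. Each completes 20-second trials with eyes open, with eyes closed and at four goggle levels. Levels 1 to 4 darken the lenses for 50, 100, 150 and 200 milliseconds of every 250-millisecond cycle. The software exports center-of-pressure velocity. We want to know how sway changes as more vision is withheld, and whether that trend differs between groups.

Goggle levels cannot be read as an ordered dose when the device holds the clear interval constant and stretches the dark one, because higher levels then flicker more slowly as well as hiding more. Here every cycle lasts 250 milliseconds, so flicker stays at 4 Hz. Use the ordinary dose-response analysis.

1. Divide each dark time by the cycle time to obtain 20%, 40%, 60% and 80% occlusion. These values give the predictor a physical meaning.

2. Choose total or mediolateral velocity as the primary outcome before testing. Choosing afterward makes chance findings more likely.

3. Give everyone the same familiarization and rest, and counterbalance the conditions. Otherwise, learning or tiredness could pass for an effect of occlusion.

4. Log every failed trial and limit repeats. Less stable participants tend to need more attempts, which gives them extra practice and fatigue.

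5. Average each person's valid trials within each condition, and calculate 100 × (condition − baseline) / baseline, using eyes open as the baseline. Keep the raw velocities too, since unequal baselines affect percentages.

6. Plot the response against occlusion for each group, with eyes closed shown separately as a reference. An ordered dose can still produce a curve that flattens, so look before fitting a straight line.

7. Fit a mixed model with occlusion, group and their interaction, allowing intercepts and slopes to vary by participant. Add curvature if needed. This accounts for repeated measurements on the same people.

8. Test the interaction two-sided, and report each group's trend with its confidence interval. This answers whether the groups respond differently, and shows whether higher levels really were harder.

9. Describe the result as the effect of increasing occlusion at 4 Hz, because other flicker rates may give other curves.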